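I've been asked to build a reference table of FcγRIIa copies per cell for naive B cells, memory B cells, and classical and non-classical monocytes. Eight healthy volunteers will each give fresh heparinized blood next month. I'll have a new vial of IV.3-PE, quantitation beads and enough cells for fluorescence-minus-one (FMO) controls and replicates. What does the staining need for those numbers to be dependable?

A saturating IV.3 signal on blood B cells includes antibody bound to FcγRIIb. If I simply subtract the FMO and apply the bead curve, I risk entering FcγRIIb in my table as FcγRIIa. Non-classical monocytes could be inflated too, as some donors carry plenty of FcγRIIb on them, though the size of that error isn't established. Turning IV.3 down would only cost me real FcγRIIa counts.

So I'll use Fc block on ice, follow with 10 µg/mL unlabeled 2B6 N297Q to cover FcγRIIb, and finish with saturating IV.3. My first attempt will allow 15 minutes for 2B6 and 20 for IV.3, without an intervening wash.

Experience with this differs from lab to lab, so I want to see it with my own vial. Volunteer one gets duplicate tubes with 2B6, without it, and FMO. Should blocked B cells sit above FMO, I'll titrate the blocker and hunt for other background. Should classical monocytes lose much signal, I'll recheck its dose and specificity. The table will be built from the blocked tubes.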